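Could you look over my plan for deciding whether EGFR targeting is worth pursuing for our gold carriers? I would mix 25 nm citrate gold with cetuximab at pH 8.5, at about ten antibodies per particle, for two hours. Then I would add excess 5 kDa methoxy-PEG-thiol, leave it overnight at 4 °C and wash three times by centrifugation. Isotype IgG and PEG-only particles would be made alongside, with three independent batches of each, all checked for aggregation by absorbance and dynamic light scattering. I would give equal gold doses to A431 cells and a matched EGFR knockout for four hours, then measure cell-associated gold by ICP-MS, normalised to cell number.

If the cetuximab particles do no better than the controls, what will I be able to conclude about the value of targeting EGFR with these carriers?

The step that worries me is the night in excess PEG-thiol. Your cetuximab is only adsorbed, and the thiol binds gold strongly enough to compete for the surface beneath it as well as fill the gaps. Any antibody it displaces will leave in your washes, though results on how much PEG-thiol displaces differ between labs. At ten per particle, the antibodies also have room to lie flat, and a dense layer of 5 kDa PEG can stand taller than a flat IgG. So those that remain may be unable to reach the receptor.

Your checks would probably miss both problems. A particle that has exchanged its antibody for PEG can have an excellent spectrum and a narrow size distribution. Three batches could reproduce the same loss, and the isotype and knockout controls only help establish specificity once there is binding to explain. I can't tell how much activity you would lose, but the risk is substantial.

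The biology troubles me less. Cetuximab blocks EGFR signalling, but four hours should change cell number little, and you normalise for that. Free antibody could compete with the particles, although three washes should remove most of it. A431 cells have so much EGFR that receptor shortage is implausible. ICP-MS counts surface and internalised gold together, which is fine for asking whether targeting increases association, and your aggregation checks guard against clumps settling onto the cells and masking a difference.

A negative result would therefore tell you that this preparation gives no advantage. I am confident it would not justify abandoning EGFR, because you might have compared three sets of effectively PEG-coated gold.

I would attach both antibodies covalently to the outer end of a thiol-anchored PEG, and backfill with a shorter methoxy-PEG so that they stay exposed. Before going to cells, confirm that each finished, washed batch binds soluble EGFR ectodomain well above the isotype particles, since a total protein measurement would also count buried antibody. If particles that pass this test still show no receptor-dependent gain, you will have reasonable grounds to drop targeting for this carrier at that dose and exposure.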